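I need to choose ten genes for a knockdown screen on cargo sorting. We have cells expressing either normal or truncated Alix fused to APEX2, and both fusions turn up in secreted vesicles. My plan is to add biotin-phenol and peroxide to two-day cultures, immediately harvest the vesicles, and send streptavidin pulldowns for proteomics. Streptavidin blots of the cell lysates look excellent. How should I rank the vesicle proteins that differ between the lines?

Change the labelling order first, or you may be ranking background. Treating whole cultures can biotinylate cells while leaving fusion-bearing vesicles blank. Collect untreated medium, clear it, concentrate it roughly tenfold and pellet the vesicles with polymer. Give each unlysed pellet 30 minutes in 500 µM biotin-phenol and one minute in 1 mM H2O2, then quench. The evidence is limited, so verify a peroxide-dependent vesicle smear for both lines. Keep proteins enriched over unlabelled pellet pulldowns, then rank these co-packaging candidates by their difference between lines, allowing for fusion abundance.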